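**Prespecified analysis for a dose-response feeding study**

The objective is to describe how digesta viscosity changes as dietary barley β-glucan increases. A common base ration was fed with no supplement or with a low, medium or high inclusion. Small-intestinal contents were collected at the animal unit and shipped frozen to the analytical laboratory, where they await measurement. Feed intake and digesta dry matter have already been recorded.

**Decision rule.** No dose will be declared ineffective until heated samples have been measured. β-Glucan can lose essentially all its thickening effect through freezing and thawing, which could flatten a real dose response.

**Measurement.** Technicians will clarify thawed, mixed digesta at 12,000 × g for 10 minutes and prepare paired tubes of supernatant. One closed tube per pair will spend 10 minutes at 80°C before mixing and cooling, while its partner receives no heat. Measurement temperature and shear rate will be identical throughout. The zero-dose group gets the same handling, as heat raises its viscosity too.

**Statistics.** Log viscosity will be modeled against dose, with heated and unheated curves shown side by side. The effect of each inclusion is its heated value less the heated zero-dose value.

**Interpretation.** Support for the heating step is limited, and its mechanism is unconfirmed. We will add lichenase to some heated, cooled high-dose aliquots, where a drop toward control values would implicate β-glucan. The heated curve describes thickening that can be restored after storage and may not match conditions in the gut.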